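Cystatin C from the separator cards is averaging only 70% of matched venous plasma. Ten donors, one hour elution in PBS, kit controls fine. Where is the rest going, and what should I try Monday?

My best bet is that some is still in the card, since an hour in plain PBS is a fairly mild elution. Next is the volume calculation, because the piece may hold less plasma than you assume. On glass-fiber lateral-flow strips, protein per area can also fall with distance from the red cells, so a distant piece may read low. Adsorption to plastic or loss during separation and drying comes third. Good kit controls don't test any of these.

On Monday, put a known volume of venous plasma, say 10 µL, directly onto blank collection material, dry it and extract the whole piece. In triplicate, compare your current method with PBS plus 0.05% Tween 20 and 0.5% BSA, shaken for one hour or overnight at 4 °C. Use low binding tubes, and run the same plasma as a liquid at the same dilution in each buffer. Re-extract the spent pieces too, allowing for liquid carried over.

If Tween, time or re-extraction recovers the missing protein, adopt the better elution. If the measured spots already give nearly 100%, suspect the assumed volume or the separator. Measuring total protein in your BSA-free donor eluates helps here: a similar 70% suggests volume or cutting position, while normal recovery suggests selective cystatin C loss. To check position on such strips, assay consecutive 5 mm sections, then calibrate a fixed window past the steep initial drop, roughly 5 to 20 mm beyond the red cells.

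If recovery stays near 70% but is consistent across donors, use calibrators prepared on cards or a correction validated in new donors. If it varies widely, check it against hematocrit and card filling first.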